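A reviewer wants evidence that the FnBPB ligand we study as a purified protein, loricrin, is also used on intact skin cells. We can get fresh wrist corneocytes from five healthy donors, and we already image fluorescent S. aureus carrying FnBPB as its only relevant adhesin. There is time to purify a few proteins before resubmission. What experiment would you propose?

Most people would first mask the corneocytes with FnBPB's own binding domain. Even in plain PBS without added zinc, that can yield clumps and no inhibition, perhaps because bacterial FnBPB grips the coating. Build your response around ClfB N2N3, another loricrin binder. Give matched samples buffer or 6 µM ClfB, FnBPB or nonbinding ClfA domain, and report clumping beside total adherence. Inhibition by ClfB with none by ClfA supports common ligands, though not loricrin uniquely. The bridging explanation is tentative, and you can probe it by comparing capture of FnBPB-positive and FnBPB-negative bacteria on immobilised domain.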